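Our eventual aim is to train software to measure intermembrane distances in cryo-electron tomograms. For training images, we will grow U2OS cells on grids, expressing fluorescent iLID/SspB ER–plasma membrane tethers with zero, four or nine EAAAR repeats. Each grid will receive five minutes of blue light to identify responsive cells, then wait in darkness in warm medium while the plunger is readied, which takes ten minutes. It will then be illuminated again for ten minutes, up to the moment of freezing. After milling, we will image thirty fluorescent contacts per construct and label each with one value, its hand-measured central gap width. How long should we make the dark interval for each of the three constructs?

The dark interval sits between a screening illumination and a second illumination that continues until freezing. Readying the plunger already takes ten minutes, so the question is whether any construct needs longer.

In darkness, iLID relaxes over tens of seconds to about a minute, releasing SspB. The helical repeats change the tether's reach, and should have little effect on that photochemistry. Expanded contacts may disperse more slowly, perhaps at different rates for different linkers, so some could persist after ten minutes. That would matter for measuring recruitment kinetics from a resting baseline, but these cells are driven back into the bound state for another ten minutes anyway.

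The label itself is the distance between two membranes visible in a tomogram. Fluorescence only marks where tagged protein has accumulated, and it could highlight a newly induced contact, one left from screening, or a native contact that the tether has entered. Endogenous tethers could also pull the gap away from the spacing suggested by the repeat number. Those would be problems if construct identity supplied the label. Here each contact is measured by hand, so an unusual history still gives a correctly paired image and width.

Residual tethering might enlarge a contact or change its edges, but the annotation is explicitly central. Missing-wedge blur and membrane tilt can distort that measurement, although no length of darkness would fix either. Carryover could conceivably narrow the range of widths sampled, yet I expect linker length and the final illumination to dominate that range. Longer waits would mainly add handling time without making the labels more accurate.

I would use the same ten-minute dark interval for the zero, four and nine repeat constructs, keeping the grids in warm medium as planned. I am confident this is adequate for the training images, even though complete contact disassembly is uncertain, because the validity of the labels does not depend on it.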